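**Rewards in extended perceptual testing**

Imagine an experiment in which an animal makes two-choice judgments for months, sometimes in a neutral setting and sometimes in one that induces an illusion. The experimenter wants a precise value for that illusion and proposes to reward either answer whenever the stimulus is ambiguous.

Such generosity does not protect the measurement. Simulated learners with separate criteria for each context shift them under this schedule, reducing the measured illusion. When their perception is constant, placing each reward boundary at a running estimate of that context's perceptual bias, excluding shared decision bias, prevents the loss. If, as seems likely, the declines seen in monkeys arise the same way, that rule should help them too.

Chart the bias against neutral from the first session. Keep the schedule while it is clearly stable, and try the running boundary if it wanes.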